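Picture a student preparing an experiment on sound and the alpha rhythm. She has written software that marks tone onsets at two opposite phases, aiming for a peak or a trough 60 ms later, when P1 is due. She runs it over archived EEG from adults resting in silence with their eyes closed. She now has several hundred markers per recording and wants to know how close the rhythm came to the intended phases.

Can she use an ordinary zero-phase filter here? Recall when that gets us into trouble. In the alpha band, it blends roughly 200 ms of past and future signal. If a loud sound evokes a large response, that response can leak backward, and conditions that were opposite at onset can appear almost in phase by P1. That calls for a causal estimate.

Now consider where her data came from. These people rested in silence, and the markers were added afterward. Nothing in their brains could respond to a marker. The samples on both sides are ongoing activity, so zero-phase filtering and a Hilbert transform are the right tools. They also give her a reference without filter delay.

First, she computes each person's spectrum, removes the 1/f trend and locates the alpha peak, which we will call f.

Second, she works out what the onset targets should be. With peaks at zero degrees, she subtracts 360° × f × 0.06 from the desired later phase and wraps the answer into one cycle. At 10 Hz, that gives 144° to reach a peak and 324° to reach a trough.

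Third, she band-passes the continuous recording from 0.75f to 1.25f, forward and then backward, and applies the Hilbert transform. She discards markers close to artifacts or the file's edges, and reads the angle at each remaining marker and 60 ms later.

Fourth, she converts each error into a unit vector, exp(i × (measured − target)), using radians and the target for that time point. She averages these within each condition. The direction tells her the bias, and a length near one tells her that the timing is consistent.

She can take these results at face value. If the later phases miss their targets, she should examine her software's timing, her estimate of f and the stability of that person's alpha.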